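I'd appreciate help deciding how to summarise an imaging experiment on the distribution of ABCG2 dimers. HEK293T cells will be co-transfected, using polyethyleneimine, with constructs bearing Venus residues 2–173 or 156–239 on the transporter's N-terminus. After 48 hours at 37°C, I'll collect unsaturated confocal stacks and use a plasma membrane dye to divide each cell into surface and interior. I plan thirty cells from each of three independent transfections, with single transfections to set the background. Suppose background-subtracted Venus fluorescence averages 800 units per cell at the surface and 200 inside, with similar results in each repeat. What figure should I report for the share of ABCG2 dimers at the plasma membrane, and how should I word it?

Provided the values are intensities summed over each compartment, the surface share is 800/(800 + 200), or 80%. Only dimers pairing complementary fragments can fluoresce, roughly half at equal expression, but that factor should apply to both compartments and cancel.

Timing matters more, because ABCG2 dimerises in the endoplasmic reticulum, whereas Venus needs time to reassemble and mature. Maturation takes roughly an hour, comparable to the one or few hours needed to reach the surface, so many newly made internal dimers will be dark. However, by 48 hours this fairly stable protein has accumulated for roughly 20 to 30 hours. A one to two hour lag therefore hides about 3 to 10% of the pool. Even if all of that were internal, the surface share would fall only to roughly 72 to 77%. Overturning the surface majority would require 600 hidden internal units, nearly 40% of the total, implying a lag of around ten hours.

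The fragments could also impair folding or trafficking, particularly if overexpression saturates export from the reticulum. That would produce internal retention, however, and the predominantly surface signal argues against a serious defect. The N-terminus is cytosolic and generally tolerates fluorescent tags, and drug export is not being claimed.

Finally, complementation is essentially irreversible and can capture chance neighbours, which single transfections do not test. This would matter greatly for a transient interaction, but ABCG2 is already a stable, obligate dimer, so trapping should change its distribution little.

The figure to report is about 80%, with the spread across the three transfections. Suitable wording is: "At 48 hours after transfection, approximately 80% of the complemented Venus fluorescence was associated with the plasma membrane, indicating that tagged ABCG2 dimers reside predominantly at the cell surface. Newly formed dimers that have not yet become fluorescent are not counted."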